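A structural variant caller is meant to list the pieces missing from a genome or added to it. Its default filter expects large deletions to lower read depth by a set amount, and real ones that fall short, possibly through patchy coverage, vanish from the report.

Peptide identification software likewise expects nearly complete digestion. After a quick, hot digest, many fragments retain more than the two uncut sites allowed and go unidentified. Both programs make a typical feature compulsory.

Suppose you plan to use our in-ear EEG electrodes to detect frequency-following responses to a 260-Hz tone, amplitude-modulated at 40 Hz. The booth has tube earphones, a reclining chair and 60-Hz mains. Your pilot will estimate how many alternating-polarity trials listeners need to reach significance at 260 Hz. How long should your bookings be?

Here the compulsory feature is the carrier peak. Responses at the sidebands, 220 and 300 Hz, would be lost like the filtered deletion or unscored peptide. You could book extra time for people whose responses were already measurable.

With scalp electrodes, some healthy listeners pass only at a sideband. In-ear electrodes may differ, so we recommend scoring your pilot both ways. Omit 300 Hz, where mains interference falls. Subtract the polarity averages, and accept either 220 or 260 Hz when its power exceeds 4.05 times the mean of 20 neighbouring noise bins. Choose a fixed trial count from that rule's detection rate, and check both frequencies before logging any non-detection.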